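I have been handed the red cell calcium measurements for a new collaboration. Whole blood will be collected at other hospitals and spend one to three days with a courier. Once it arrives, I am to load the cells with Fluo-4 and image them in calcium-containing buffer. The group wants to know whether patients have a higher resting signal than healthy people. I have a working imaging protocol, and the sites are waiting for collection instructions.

My instinct is room-temperature heparin, to keep plasma calcium normal and the pumps running. But those cells would arrive starved and leaky, inflating my baseline, and warm EDTA would fail too. Fuel and intact membranes seem to matter more, especially as chelators hardly shift fresh readings.

I will therefore ask for full citrate-phosphate-dextrose-adenine (CPDA) tubes sent at 4°C, which should give me about 72 hours. Since evidence is thin and labs disagree, I will first divide stored readings by each donor's fresh value, checking drift in both patients and controls.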